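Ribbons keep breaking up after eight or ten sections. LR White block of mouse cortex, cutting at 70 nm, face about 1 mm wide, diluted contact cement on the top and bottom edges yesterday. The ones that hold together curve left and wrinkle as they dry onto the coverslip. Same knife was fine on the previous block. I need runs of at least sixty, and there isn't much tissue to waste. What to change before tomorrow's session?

Retrim the block first. A curving ribbon usually means the top and bottom edges aren't parallel, and uneven contact also makes it break. Use a trimming diamond or fresh glass knife to make both edges clean and parallel. If your region allows, narrow the face to about 0.5 to 0.7 mm wide and 0.3 mm tall, removing empty resin first. Sixty sections will then span 18 mm.

Reglue today, since trimming removes the old coat. Apply a thin layer of fresh contact cement, diluted roughly 1:2 in xylene, to the top and bottom walls and let it dry overnight. Tomorrow, start around 0.8 mm/s with drafts blocked, and test fifteen sections. If they still curve, correct the edges. If they run straight but separate, use slightly thicker cement.

For the wrinkles, use clean, hydrophilic coverslips, either gelatin-subbed or carbon-coated and freshly glow-discharged. Water should spread rather than bead. Let the ribbon relax in the boat, lower the water slowly onto a submerged coverslip, and dry it undisturbed before heating to about 55°C for 30 minutes.

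If the block dents easily or feels tacky, it is probably undercured, so give it another night at 50 to 55°C with oxygen excluded before trimming. Should breaks persist, collect shorter ribbons in order, which reconstruct just as well provided no sections are lost.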